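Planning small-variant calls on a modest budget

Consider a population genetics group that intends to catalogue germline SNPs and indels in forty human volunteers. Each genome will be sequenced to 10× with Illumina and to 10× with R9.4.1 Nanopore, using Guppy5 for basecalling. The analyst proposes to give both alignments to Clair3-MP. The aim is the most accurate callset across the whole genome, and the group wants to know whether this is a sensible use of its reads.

The proposal is sound. Combining platforms does harm when the short reads are already adequate and the long reads are shallow and noisy. With 20× to 30× Illumina and just 10× R9.4.1 Nanopore, Clair3-MP has about two to three times the error of Clair3 run on the Illumina reads alone.

These volunteers, however, will have only 10× Illumina. At that depth, Clair3-MP beats Illumina-only Clair3 overall, even with as little as 10× Nanopore. Low coverage of this kind is also where it can be expected to beat Illumina-only DeepVariant. Leaving out the long reads would sacrifice accuracy.

The work therefore proceeds in the usual way. Since results differ between laboratories, it includes a routine validation.

1. Align both read sets to the same human reference, and confirm each volunteer's identity and mapped depth on both platforms.
2. Select the Clair3-MP model that matches the Nanopore chemistry and basecaller.
3. Obtain reads of the same chemistry from a truth sample that was excluded from training. Reduce one chromosome to 10× on each platform.
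4. Produce three callsets for that chromosome: one from each platform, using the best available caller for it, and one from both together.
5. Compare each callset with the truth set. Record F1, the harmonic mean of precision and recall, separately for SNPs and indels, both overall and in any regions of special interest.
6. Calculate (1 − joint F1)/(1 − best single-platform F1). A value below one confirms the benefit. If it lies close to one, repeat with a fresh subsample.

With short reads this shallow, the group should go ahead with Clair3-MP on both read sets for all forty genomes.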